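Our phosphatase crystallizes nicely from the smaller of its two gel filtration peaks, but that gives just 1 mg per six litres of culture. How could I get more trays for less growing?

The quickest gain is smaller drops with seeding. At 10 mg/mL, 1 mg is 100 µL, enough for about six 96-well plates at 100 nL of protein per drop, allowing for dead volume. Seeds from your existing crystals should make more drops productive and may let you halve the protein concentration.

The bigger prize is the main peak, assuming it is also your phosphatase. Check it on reducing and nonreducing gels, then keep it at 4 °C and several mg/mL and reinject equal samples daily for at least three days, since oligomers can exchange slowly.

- If it gives both peaks again, the forms interconvert, and you can recycle it for more of the good one, possibly far more than the first run suggested. Separate them again when the ratio levels off, or sooner if aggregate grows. Concentration favours the larger oligomer and dilution the smaller, and salt may also shift the balance. Set trays or flash freeze straight away, because the good form will drift back too.
- If it is disulfide linked, treat it with 10 mM DTT and rerun it, then keep reductant in future preps.
- If it sits in the void, it is aggregate and rarely worth rescuing. Induce overnight at 16 to 18 °C with 0.1 mM IPTG, supply any catalytic metal, and try a SUMO or MBP fusion if needed.
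- If it is a stable, well-behaved species, seed it directly, as it may crystallize too. Intact mass will show whether the good peak is a clipped form worth cloning.

Assuming you use E. coli in LB, switching to Terrific Broth or autoinduction medium often gives several times more cells per litre. Try one litre first and check that the good peak grows too.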